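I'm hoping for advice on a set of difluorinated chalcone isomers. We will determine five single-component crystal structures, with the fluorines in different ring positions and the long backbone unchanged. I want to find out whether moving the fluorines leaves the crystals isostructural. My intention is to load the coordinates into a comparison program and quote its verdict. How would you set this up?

Set it up so that you can see how much of the crystal has matched. Run default XPac on corresponding backbone atoms and check that any 3-D result takes in every molecule. Next, overlay 20 molecules in Mercury, allowing molecular differences, with limits of 20% on distances and 20° on angles. View the layers edge-on, and use 30 molecules if the cluster goes no further than a double layer.

Why can a bare verdict mislead? The reason is geometric and well understood. Alternate molecules themselves repeat in three dimensions, so XPac can match them despite differences in between. A default Mercury cluster of 15 long molecules can lie wholly within a double layer and never sample the stacking.

What remains open is how often this occurs, whether using both programs lowers the error rate, and whether 30 molecules always suffice. None of that alters the plan, because the geometry tells you where to look.

Report isomers as isostructural when nothing is skipped and the full overlay coincides past the double layer, quoting atoms, tolerances, number matched and RMSD.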